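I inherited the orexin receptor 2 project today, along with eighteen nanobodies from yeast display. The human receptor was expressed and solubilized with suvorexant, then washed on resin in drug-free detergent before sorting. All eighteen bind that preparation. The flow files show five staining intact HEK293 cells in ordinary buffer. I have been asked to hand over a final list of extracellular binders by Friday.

It is tempting to write down five, but those cells had empty pockets. A clone that touches both receptor and drug could be too weak to see without the drug. The resin wash does not rule that out. Some suvorexant may have lingered, or detergent may change the empty receptor's shape. Neither explanation is established, so I will test binding directly.

I need all eighteen against vehicle, suvorexant itself, orexin A, and two antagonists differing in size and substituents. An analog cannot replace suvorexant, because one altered group can destroy recognition.

I will preincubate cells with 10 µM ligand for 30 minutes at 4°C, then add an equal volume of nanobody for an hour at 250 nM final. Washes, secondary stain, and acquisition buffer all need 5 µM ligand, or more if L/(L + Kd), with L the ligand concentration, falls below about 0.99.

After gating on the receptor's surface tag, I will count anything fivefold above ligand-matched, receptor-negative cells in any condition. The rest stay unassigned pending a permeabilized stain.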